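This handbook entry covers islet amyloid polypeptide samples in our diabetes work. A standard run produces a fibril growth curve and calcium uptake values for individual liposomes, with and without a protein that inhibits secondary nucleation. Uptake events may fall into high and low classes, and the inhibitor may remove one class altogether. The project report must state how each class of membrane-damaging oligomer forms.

1. Record an abolished class as "origin unresolved". Inhibitors can neutralise existing oligomers, so the most sensitive class may be primary while a secondary class persists.
2. Sample from early lag to plateau at several peptide concentrations. Compare reactions at their own half-times, because inhibition delays aggregation.
3. Fit each uptake histogram as a weighted sum of two normalised reference histograms, taken where each class dominates. The weights give separate counts, which pooling would hide.
4. Plot those counts against fibril mass. Secondary nucleation needs fibrils, so a substantial earlier rise suggests primary formation.
5. Add about 2% seeds and confirm that the lag largely disappears. This bypasses primary nucleation, so secondary products should dominate.
6. Use a chemically unrelated secondary-nucleation inhibitor, which is unlikely to share the same side effect. Primary products should remain.
7. Treat preformed aggregates with the original inhibitor and recount both classes. A loss here reveals action after formation.
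8. Name a main pathway only when the tests agree. Experience with this procedure comes from Aβ42, so run every test for our peptide.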